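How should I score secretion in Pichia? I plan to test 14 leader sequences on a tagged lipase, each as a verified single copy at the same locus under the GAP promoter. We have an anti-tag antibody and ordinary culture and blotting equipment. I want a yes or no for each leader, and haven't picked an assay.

Copy number is what people usually warn about, but your verified single insertions remove that variable.

What should guide the choice is that your noes must be as dependable as your yeses. Convenient screens are often good at finding hits and poor at excluding them, so their blanks overstate failure. The tempting one here is a colony blot, which could cost you usable leaders. In bacterial type III screens, colonies without halos can secrete well in liquid. This is unexplained, and I can only suspect it in yeast.

With just 14, start in liquid. If you do screen colonies first, retest every blank, which will also show whether your plates miss anything. Immunoblot the cells and concentrated supernatant of growing cultures, including a cytosolic marker for lysis and known secreted and leaderless controls.

Calculate (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities, and c is the supernatant-to-pellet ratio of culture volumes loaded. Say yes when that fraction clearly exceeds the leaderless control's, and never merely because an abundant lipase leaves a faint supernatant band.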